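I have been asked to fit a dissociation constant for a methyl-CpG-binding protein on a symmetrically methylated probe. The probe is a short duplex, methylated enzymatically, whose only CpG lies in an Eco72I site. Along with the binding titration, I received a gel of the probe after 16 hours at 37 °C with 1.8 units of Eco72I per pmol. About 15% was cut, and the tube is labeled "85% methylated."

Ordinarily I would accept the uncut fraction as finished probe, but that band can include duplexes methylated on just one strand. At this dose Eco72I cuts very roughly half of those, whichever strand is modified. It cuts all unmethylated DNA and spares nearly all fully methylated DNA.

If h is the fraction of hemimethylated DNA cut, my incomplete fraction lies between 0.15 and 0.15/h. The probe could be only about 70% fully methylated, and my constant could describe a mixture of ligands.

Since one half is a thinly supported estimate, I need my own h before fitting. I will anneal synthetic probe strands into unmethylated, top-methylated, bottom-methylated and fully methylated duplexes, then digest them alongside the batch. The first must disappear and the last must survive. The middle two give h, and I will use the smaller value for a cautious bound.

Cleavage by MspJI would confirm methylation, though it would not prove that both strands carry it. If the bound stays near 30%, I will request a remethylated probe and a new titration.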